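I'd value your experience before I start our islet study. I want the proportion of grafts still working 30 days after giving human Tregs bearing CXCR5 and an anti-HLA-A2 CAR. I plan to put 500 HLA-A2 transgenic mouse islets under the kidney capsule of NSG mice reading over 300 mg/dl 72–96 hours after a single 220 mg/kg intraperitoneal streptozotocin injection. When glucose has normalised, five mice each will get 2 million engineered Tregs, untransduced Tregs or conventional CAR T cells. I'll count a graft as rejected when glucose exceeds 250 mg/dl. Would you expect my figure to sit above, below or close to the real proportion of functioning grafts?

Blood glucose reflects insulin from both graft and pancreas, whereas the figure credits it all to the graft. If native beta cells recovered, a mouse with a destroyed graft could count as a success. This error would not cancel between groups, because it conceals failures only where they occur, and mice that reject late have longer at normal glucose in which to recover.

However, 220 mg/kg streptozotocin is a strongly ablative dose, and hyperglycaemia is confirmed before transplantation. The remaining beta cells would have to recover enough to hold glucose below 250 mg/dl unaided within several weeks. That is plausible after weaker dosing but should be uncommon here.

Human T cells could also cause graft-versus-host disease, lowering glucose through poor feeding in treated mice. Severe disease within 30 days is unlikely with 2 million Tregs, and conventional CAR T cells will probably reject the graft before wasting develops. Body weights would flag an exception.

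The figure should therefore sit close to the real proportion of functioning grafts. Functioning here means sufficient to control glucose, since 500 islets leave reserve for some damage. Removing the grafted kidney at day 30 should restore hyperglycaemia within days, confirming this.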